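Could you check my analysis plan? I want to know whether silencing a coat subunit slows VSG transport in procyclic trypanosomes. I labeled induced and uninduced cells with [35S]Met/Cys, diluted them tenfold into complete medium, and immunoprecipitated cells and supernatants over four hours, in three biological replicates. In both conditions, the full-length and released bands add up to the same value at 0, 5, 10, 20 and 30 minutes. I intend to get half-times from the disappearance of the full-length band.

Go ahead with your fit, and keep chasing by dilution alone. Some procyclic RNAi lines go on incorporating label for up to half an hour after dilution, which hides early precursor loss and calls for cycloheximide in the chase medium. That would show as a rise in your summed bands. Yours are level in both conditions, so labeling ended on time, and the drug would only risk disturbing trafficking. Divide each full-length signal by its time-zero value, fit F(t) = exp(−kt), and report ln(2)/k with a confidence interval for each condition.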